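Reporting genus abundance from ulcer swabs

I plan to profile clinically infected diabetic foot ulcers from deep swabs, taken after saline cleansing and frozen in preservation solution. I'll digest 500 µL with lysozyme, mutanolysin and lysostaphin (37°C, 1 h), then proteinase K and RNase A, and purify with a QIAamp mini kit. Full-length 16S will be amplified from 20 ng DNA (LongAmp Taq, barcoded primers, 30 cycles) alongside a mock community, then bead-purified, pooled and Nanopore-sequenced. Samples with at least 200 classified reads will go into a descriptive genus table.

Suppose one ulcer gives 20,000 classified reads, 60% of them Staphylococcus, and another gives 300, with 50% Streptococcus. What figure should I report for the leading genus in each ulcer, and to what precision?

I'll follow the bacterial DNA from the wound onward. Cleansing removes surface organisms, and the swab leaves some tissue-bound cells behind, so I start with what the swab releases. Freezing may rupture cells, but their DNA is retained if the solution is digested without pelleting. Could tough cells then escape lysis? A strongly denaturing preservative would inhibit the enzymes, so compatibility matters, but lysostaphin and mutanolysin are well suited to these two genera. The column loses some DNA, with little preference among genera, and retains human DNA too, so the 20 ng may be mostly host.

Could bacterial DNA from swabs or reagents take over at PCR? It would have to rival the wound's contribution, supplying much of the 12,000 Staphylococcus reads or 150 Streptococcus reads. Reagents typically contribute roughly tens to hundreds of copies, whereas an infected ulcer usually supplies orders of magnitude more. The 300-read sample is more exposed, but low counts also arise from inhibition, bead losses or uneven pooling. Both genera are expected ulcer pathogens, and a streptococcal lead is not the usual reagent pattern. An extracted blank swab would check this, but I don't expect it to overturn either result.

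Primer matching and 16S copy number then reweight the genera, with the mock showing the amplification bias. Cleanup removes short products, and classification discards poor reads, although Nanopore errors rarely confuse these genera at full length. What survives is a share of classified 16S reads, with 95% counting uncertainty of about 0.7 percentage points for the first ulcer and 5.7 for the second.

I would report Staphylococcus at 60% of 20,000 classified reads (95% interval about 59–61%) and Streptococcus at about 50% of 300 (44–56%). I'd use no decimals, and state that the intervals cover read sampling only and that the percentages are not cell proportions.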